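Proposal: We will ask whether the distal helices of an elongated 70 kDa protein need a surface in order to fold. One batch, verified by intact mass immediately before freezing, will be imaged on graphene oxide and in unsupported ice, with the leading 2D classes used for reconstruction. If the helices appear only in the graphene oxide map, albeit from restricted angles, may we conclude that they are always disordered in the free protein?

Review: Proteolysis is the obvious objection, but using a single mass-verified batch answers it.

My concern is that "always" is a claim about all molecules, drawn from a summary of the most numerous. Such a summary can look equally clean whether the exceptions amount to none or to one in five, because they are outweighed within groups and discarded between rounds.

The unsupported map would establish only that most selected particles lack ordered distal helices. Damage at the air–water interface is a likely reason, although stabilisation by the support remains possible. A folded minority could go unseen, and the authors would wrongly report that folding requires the support. They would also lose any views that this minority could add to their directionally limited map.

The proposal should include a direct search for these particles. Process the graphene oxide data separately to establish what the distal density looks like. From the complete unsupported stack, including earlier rejects, remove the populous classes that lack it. Classify what remains in 2D with more classes, adjusting and repeating until nothing new and complete appears. Do not substitute 3D classification, which seems less accurate for this separation, though experience is narrow. Even small classes with clear distal helices would contradict "always", whereas finding none would not prove it.

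Where recovered views complement the supported ones, refine the intact particles together to resolve the helices. Only if gaps persist should the authors pilot a 30–35° tilt, checking that the map improves despite the weaker signal.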